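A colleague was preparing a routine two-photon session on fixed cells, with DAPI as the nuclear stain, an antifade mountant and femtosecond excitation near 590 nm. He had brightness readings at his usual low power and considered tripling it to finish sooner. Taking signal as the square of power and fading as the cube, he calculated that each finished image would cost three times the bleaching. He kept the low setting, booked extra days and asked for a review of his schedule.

Try the higher power on a spare slide before accepting the extra days, because it will probably cost about the same bleaching per image. The weak step in his calculation is the cube, which cannot be carried over from other fluorophores to a DNA stain.

With this preparation and wavelength, expect DAPI's bleaching exponent to exceed 1 without exceeding 2. Tripled power then fades it 3–9 times faster, well short of the 27 he assumed. The signal exponent is around 1.7, so he needs up to 6.5 times fewer frames. Dividing the fading factor by the signal gain gives 0.5–1.4 times the bleaching at equal photon counts. He should allow for the high end, and for more if the signal saturates, since a mere fivefold gain could make it 1.8.

That range is calculated from sparse evidence, so he should confirm it. He can record decays on fresh fields at three powers, correct for laser drift, and divide each initial fading rate by its signal per frame. The fastest setting with an acceptable ratio is the one to use, provided count-matched images show no damage or altered measurements.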